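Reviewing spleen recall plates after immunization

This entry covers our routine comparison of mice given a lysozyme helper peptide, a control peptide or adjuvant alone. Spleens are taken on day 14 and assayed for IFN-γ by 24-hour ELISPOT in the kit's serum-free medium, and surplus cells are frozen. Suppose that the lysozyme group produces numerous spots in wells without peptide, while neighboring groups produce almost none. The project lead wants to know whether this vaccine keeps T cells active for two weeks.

Most people would first check the neighboring groups, find them clean and conclude that the activity arose in the animals. That check misses a medium ingredient that stimulates only cells primed by one vaccine.

1. Make RPMI with 2 mM glutamine, 0.1 mM nonessential amino acids, and the usual pyruvate and penicillin-streptomycin. Omit serum, albumin and substitutes, because splenocytes can manage this 24-hour assay without them.
2. Run every mouse's thawed cells in both RPMI and kit medium, so that freezing affects both equally.
3. Seed 400,000 cells per well with no peptide, irrelevant peptide or matching peptide at 20 µg/mL. Dilute peptides in the corresponding medium to avoid carryover.
4. Compare background and matching-minus-no-peptide counts, since dead cells also give clean wells. Loss of both calls for viability and positive-control checks.
5. Switch all groups to RPMI if it preserves recall and background recurs only in kit medium, because that background is medium-dependent. Persistence in both supports, but cannot establish, activation in vivo.
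6. Withhold either explanation until then, because evidence on how often media do this is thin.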